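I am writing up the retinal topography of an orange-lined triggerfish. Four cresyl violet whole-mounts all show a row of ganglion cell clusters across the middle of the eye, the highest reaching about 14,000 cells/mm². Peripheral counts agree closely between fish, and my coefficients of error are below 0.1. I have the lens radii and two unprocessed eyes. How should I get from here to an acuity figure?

Hold off on using that peak, because a low, broken streak is a suspected preparation artefact. Triggerfish vitreous is thick and can be hardest to clear from the horizontal meridian, where remnants leave cells too pale to count. The true peak could be double or triple yours. Four similarly prepared retinas can share the fault, and neither good precision nor matching peripheries excludes it.

Examine the tissue between clusters. If it is paler than the margins, treat it as unmeasured and dissect your spare eyes. Clear the gel without scraping the cells, inspecting the midline again before mounting ganglion side up. Dry overnight in formalin vapour and stain. Only when the midline stains as well as the edges should you count about 200 sites and resample the peak on a half-size grid.

Then take f = 2.55 × lens radius in millimetres and a = arctan(1/f) in degrees. Peak density D gives √D/(2a) cycles/degree.

Vitreous visibly weakens staining, but its effect on whole maps is inferred. Keep the clusters if they return in clean, uniformly stained preparations.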